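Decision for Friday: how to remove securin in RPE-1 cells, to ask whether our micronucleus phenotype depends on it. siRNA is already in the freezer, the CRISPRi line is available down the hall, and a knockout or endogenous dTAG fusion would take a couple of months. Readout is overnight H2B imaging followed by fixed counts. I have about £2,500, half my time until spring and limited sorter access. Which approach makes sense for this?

Go with the siRNA. It fits your budget, needs no sorting and leaves little time for adaptation.

1. Test two siRNAs separately at 10 nM against a non-targeting control. Blot at 48 h, ideally in mitotic cells, for securin and separase, which can fall with it.
2. Image from about 48 h, with and without your micronucleus trigger, since securin loss alone may cause missegregation.
3. Score micronuclei per completed division, because RPE-1 arrest can look like rescue in fixed counts. Run three independent repeats.
4. Confirm any effect with two or three drug-selected CRISPRi guide pools, also your fallback for poor knockdown.

Build dTAG only if residual protein leaves a negative result ambiguous or you need removal within hours. I'd skip the knockout, since clones can adapt.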